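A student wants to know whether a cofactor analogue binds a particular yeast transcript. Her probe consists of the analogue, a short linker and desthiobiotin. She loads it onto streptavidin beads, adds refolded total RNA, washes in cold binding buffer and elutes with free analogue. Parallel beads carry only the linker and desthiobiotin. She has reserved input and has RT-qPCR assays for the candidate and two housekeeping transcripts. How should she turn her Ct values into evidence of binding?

Begin with how an RNA reaches the eluate.

1. It must bind something on the beads. That could be the analogue, the tag, the linker or the bead surface.

2. It must survive washing. Ignoring rebinding, a complex with dissociation rate k survives a wash of duration t with probability exp(−kt). Fleeting contacts therefore mostly disappear, while long-lived complexes remain.

3. A photocrosslinker would change this by making some fleeting contacts covalent, effectively setting k to zero. That is when preinstalled desthiobiotin can produce enough background to hide a target, and when one should crosslink an alkyne probe and click the tag on later. Her probe has no photoreactive group, and nothing is irradiated. She can keep it as it is, since a later click would only cost material.

4. The RNA must then be released. Free analogue favors the release of RNA held through the analogue, and the linker-only beads measure whatever comes off regardless.

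5. PCR reports the amount released. With doubling in each cycle, starting quantity is proportional to 2^(−Ct). If equal proportions of the input and eluate are assayed, their ratio is 2^(Ct_input − Ct_pulldown).

6. The reserved input represents a fraction f of the RNA applied to the beads. Scaling for this gives percent input = 100 × f × 2^(Ct_input − Ct_pulldown).

7. Specific binding should raise recovery of the candidate alone. She should calculate percent input for all three transcripts on both kinds of beads, using independent replicates, and divide candidate recovery by housekeeping recovery.

If that ratio is reproducibly higher on analogue beads, and adding free analogue during binding selectively lowers candidate recovery, she can draw the usual conclusion that the transcript binds. A negative result is less decisive, because a real complex that dissociates quickly may also wash away.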